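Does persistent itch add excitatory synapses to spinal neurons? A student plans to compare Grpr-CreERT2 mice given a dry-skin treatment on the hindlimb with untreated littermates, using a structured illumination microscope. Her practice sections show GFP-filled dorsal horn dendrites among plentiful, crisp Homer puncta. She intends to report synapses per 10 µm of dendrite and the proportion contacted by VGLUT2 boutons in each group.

The filled cells are GRPR neurons, on which many excitatory synapses show little or no detectable Homer staining.

**1. Why are her crisp images no assurance of a correct count?**

Synapses on neighbouring cells stain well even when those on GRPR dendrites do not. Measuring Homer1 mRNA would not help, because it is not reduced in these cells, and finer resolution does not strengthen weak staining. She would undercount by an unknown amount. Since the cause is unknown, she cannot assume that both groups would lose the same proportion.

**2. How should she prepare the animals?**

She should express Cre-dependent PSD95-tagRFP together with the fill in both groups. Each 300 nl lumbar injection should hold about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP, placed 400 µm lateral and 300 µm deep at 30–40 nl/min. She gives tamoxifen after four to five days and perfuses with 4% formaldehyde at roughly 18 days. She then stains 60 µm sections for GFP and VGLUT2, saving red for the tag and including Homer in a subset.

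**3. How does she obtain and check her numbers?**

She collects stacks with a 63×/1.4 lens at 0.3–0.5 µm intervals, or finer if her instrument requires it. With VGLUT2 switched off, she counts tagged puncta in spines and shafts along traceable, doubly labelled dendrites and divides by length.

Crowded regions yield fractions only. There she takes one punctum per 3 µm square by a preset rule, gathering at least 100 per region across several regions and sections per mouse. She then displays VGLUT2 and calculates the proportion apposed. Results from one band apply only to that band.

Most spines should be tagged, and puncta should face glutamatergic boutons. Tagged puncta without Homer estimate what staining would have lost. Both groups need fill-only controls for spine density, because added PSD95 can itself change synapses. Whether the tag finds every synapse is unproven.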